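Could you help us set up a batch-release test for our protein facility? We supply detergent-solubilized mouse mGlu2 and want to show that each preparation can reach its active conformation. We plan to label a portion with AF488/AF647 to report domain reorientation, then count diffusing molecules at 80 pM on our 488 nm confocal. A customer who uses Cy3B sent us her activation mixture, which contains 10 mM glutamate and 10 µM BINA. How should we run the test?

Write 1 µM BINA into your procedure, and leave glutamate at 10 mM. Your customer excites with green light, where 10 µM is acceptable. Your blue laser brings out background fluorescence from BINA, which could obscure bursts and make a good batch look poor. At 1 µM with saturating glutamate, expect recognizable bursts and complete reorientation.

Dilute her BINA stock tenfold and add the same volume. Before testing batches, measure protein-free buffer with and without ligand at your operating power. Support for this background is qualitative and limited to one setup, so verify that yours lies well below the reciprocal of your maximum interphoton time.

Your construct and detergent also need their own saturation check. Ask her to compare active fractions at both doses using your receptor, labeled with Cy3B to report reorientation. Closure will not reveal an insufficient dose.

For routine analysis, subtract each condition's background rate × burst duration in each channel, remembering that this cannot retrieve missed molecules. Put the active fraction, dye pair and BINA dose on the certificate.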